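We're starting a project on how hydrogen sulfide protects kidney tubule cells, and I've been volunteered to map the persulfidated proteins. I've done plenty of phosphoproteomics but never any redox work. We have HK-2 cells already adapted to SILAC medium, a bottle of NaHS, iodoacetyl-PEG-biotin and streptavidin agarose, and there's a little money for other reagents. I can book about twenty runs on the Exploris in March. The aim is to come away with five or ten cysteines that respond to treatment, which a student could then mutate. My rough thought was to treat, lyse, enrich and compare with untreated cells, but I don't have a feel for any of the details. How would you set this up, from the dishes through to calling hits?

I'd use peptide enrichment with reductive elution, following the qPerS-SID method. Your reagent labels both thiols and persulfides, but only persulfide adducts release on reduction. Buy Na₂S₄ and plan on it as your main treatment, because NaHS cannot directly modify reduced thiols and a brief pulse may give almost no hits. Responses to NaHS vary between labs and cells, so test yours, first checking exposures from 30 minutes to several hours on a dimedone switch gel.

Spend four runs piloting 200 µM fresh NaHS and 100 µM Na₂S₄, each against vehicle, plus a prereduced negative control and a no-biotin control. Treat without serum, using your best NaHS time and 10 to 15 minutes for Na₂S₄, check viability, and aim for 1 to 2 mg protein per channel.

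Quench with cold 10% TCA, wash pellets with acetone, and label in 8 M urea, 1 mM EDTA and roughly 4 mM biotin reagent at pH 7.5 for two hours in darkness. Mix channels equally, precipitate away free biotin, and digest with trypsin, skipping your usual reduction step, which would destroy the signal. Save some input, capture with excess streptavidin, and wash with salt, urea and 20% acetonitrile. Elute with 10 mM TCEP, alkylate with iodoacetamide and desalt.

Run six biological replicates of the better donor against vehicle, swapping labels in three. Eluates and inputs take twelve runs, leaving four spare.

Normalize to input, since median centering eluates hides global increases. Call hits with limma at 5% FDR and at least 1.5-fold change in both orientations. Favor conserved sites on single-cysteine peptides, and confirm them with a dimedone switch assay under your protective treatment before mutating.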